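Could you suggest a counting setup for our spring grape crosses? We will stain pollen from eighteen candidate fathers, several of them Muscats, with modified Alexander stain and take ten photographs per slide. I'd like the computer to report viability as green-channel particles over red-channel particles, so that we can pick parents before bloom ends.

Give each channel its own minimum particle area: low enough in red to include aborted grains, and just below the smallest viable grain in green. Some cultivars carry small fuchsin-stained blobs that appear only in green, and a shared low cutoff can count them, inflating viability. For every father, try a few photographs before and after raising the green minimum, including those with most blobs. See which objects go, and compare both scores with hand counts. Keep the increase if agreement improves and viable grains stay. Where size cannot separate blobs from grains, count by hand.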